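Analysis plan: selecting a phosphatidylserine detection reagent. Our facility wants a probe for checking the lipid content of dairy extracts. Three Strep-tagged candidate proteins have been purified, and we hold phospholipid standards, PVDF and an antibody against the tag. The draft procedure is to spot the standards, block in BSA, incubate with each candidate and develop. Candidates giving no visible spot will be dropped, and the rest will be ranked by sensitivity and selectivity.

Lipid head groups stand less than about 1.5 nm high, so a bulky blocker applied first may bury them. That mechanism is unproven, but pre-blocking can erase genuine signals, and the draft could therefore discard a useful probe.

We will instead premix each candidate, at 3 µg/mL, with newly prepared 3% BSA in PBS containing 0.1% Tween 20. Membranes bearing 0.5 µL spots of standards, diluted tenfold from 10 to 0.01 mg/mL, will dry for an hour and enter this mixture as their first incubation. They will rock overnight at 4°C before our normal washes and antibody detection.

Ranking will use the most dilute phosphatidylserine spot visible and the absence of signal on other lipids. A solvent spot, an unrelated Strep-tagged protein and a known binder will accompany every run. Since no general improvement is established, duplicates will be blocked beforehand, probed for equally long and imaged alongside. Faint candidates will be retested on more concentrated lipid, and the chosen probe will be verified with liposomes by microscale thermophoresis.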